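To count cytokine-producing T cells in the brain's outer membrane, immunologists must both digest the tissue and stimulate it. Digesting first reportedly leaves fewer survivors, possibly because stressed cells tolerate stimulation badly, so they stimulate it intact. In general, handling can alter a cell's answer to whatever comes next.

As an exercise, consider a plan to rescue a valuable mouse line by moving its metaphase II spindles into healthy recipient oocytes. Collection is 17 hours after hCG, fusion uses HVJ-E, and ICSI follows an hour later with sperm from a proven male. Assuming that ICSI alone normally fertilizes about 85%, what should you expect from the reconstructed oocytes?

To solve this, note that a disruptive procedure again precedes the stimulus, and cells already reacting to one tend to perform poorly in the other. Transfer matches digestion, and sperm matches stimulation. Fertilization may therefore be lower, which could be misread as a defect of the line.

The particular response cannot be deduced from T cells. Transfer can activate oocytes even with HVJ-E, probably by admitting calcium, so that meiosis resumes before ICSI. Where this occurs, expect nearer 70%.

Here too, try stimulating first. Inject the intact recipient, immediately give it 5–10 minutes in 2.5 µM cytochalasin B, exchange spindles, fuse quickly and wash thoroughly. Fertilization can then stay near the ICSI-only rate. Results from other laboratories are mixed, so compare both orders on age-matched, replaceable oocytes before committing the valuable ones.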